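Species that migrate together are usually recorded as whichever one the experimenter had in mind. In macrophage-like cells infected with mycobacteria, the protein gasdermin D can yield two fragments of nearly identical size. Only one matches the form that punctures membranes, but antibodies detect both, and measuring them as one band exaggerates activation.

Guanine-rich DNA offers a second example. A slow band on a native gel is commonly read as several strands bound together, although a single strand with a particular arrangement of loops runs just as slowly. In neither case does location establish what a band contains.

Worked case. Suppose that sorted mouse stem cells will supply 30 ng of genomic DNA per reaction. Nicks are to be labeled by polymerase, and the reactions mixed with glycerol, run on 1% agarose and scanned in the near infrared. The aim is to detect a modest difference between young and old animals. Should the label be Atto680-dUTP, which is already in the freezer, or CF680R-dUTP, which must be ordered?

With either label, the plan relies on migration alone to pick product out of a mixture, so any fluorescent companion will be scored as product. Such a companion, like the second gasdermin fragment or the slow single strand, swells the expected species. Both age groups would read high, and their ratio would slip towards one.

These companions exist. Impurities that comigrate with genomic DNA occur consistently in CF680R-dUTP and in some batches of Atto680-dUTP, so choosing a dye does not reliably avoid them. Choose CF680R-dUTP for its sensitivity, since Atto680-dUTP suits 100–500 ng, and clean every stopped reaction on a P30 gel-filtration spin column before loading. Confirm that cleaned controls lacking DNA or polymerase are almost dark, and measure the DNA afterwards, because recovery varies.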